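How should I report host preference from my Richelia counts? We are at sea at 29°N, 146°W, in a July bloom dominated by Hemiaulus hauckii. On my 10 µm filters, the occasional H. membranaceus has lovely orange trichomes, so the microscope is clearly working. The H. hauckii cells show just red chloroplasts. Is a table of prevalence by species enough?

Check that zero before tabulating it. Richelia in H. hauckii can glow red and be invisible on filters even when practically every cell has it. Orange trichomes in another host cannot rule this out.

Put live cells from a gentle tow on glass, count them across many chains, and squash them lightly to disperse their contents. With optics passing red fluorescence, look for trichomes ending in a heterocyst, whatever their colour. Report positives divided by readable hosts. For abundance, multiply heterocysts per readable host by hosts per litre from your bottle filters.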